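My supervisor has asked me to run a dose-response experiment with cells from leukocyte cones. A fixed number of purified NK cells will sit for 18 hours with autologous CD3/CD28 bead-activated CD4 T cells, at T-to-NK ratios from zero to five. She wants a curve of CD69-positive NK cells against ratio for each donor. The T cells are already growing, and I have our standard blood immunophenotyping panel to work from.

The curve only makes sense if I count the same population at every ratio. Our blood panel finds NK cells by excluding T cell markers, but activated T cells can hand CD3 to NK cells, which may also become faintly CD4-positive. I could lose up to about four in ten from mixed wells while the zero point stays intact. The lost cells have probably had the most contact, so the curve could flatten artificially.

So the NK cells need their own label before I add any T cells. This is my order of work.

1. I check the isolation for residual T cells, which would otherwise carry the label into my NK gate.
2. I give the NK cells 10–15 minutes in 5 µM CFSE at room temperature, followed by quenching and thorough washes. Poor survival or heavy spillover means titrating down. Any FITC antibody moves to another channel.
3. I plate every ratio, including zero, from that one tube. I also plate undyed T cells alone, and undyed NK cells to see whether CFSE itself changes anything.
4. I break up cell pairs with EDTA and pipetting, and stain for dead cells, CD56, CD3, CD4 and CD69.
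5. I gate live singlets, set the CFSE threshold in the gap between dyed and undyed cells, and confirm CD56. Everything in that gate counts, including CD3-positive and CD4-dim cells.

Before plotting, I want to see a nearly empty gate in T-only wells. Dyed cells bearing CD3 should scatter as single cells, carry NK markers and fall well short of T cells for CD4. If they are fully bright with a larger pulse width, I will suspect conjugates.

Support for all this comes from only a few donors, and I cannot assume the size of the loss at 18 hours. I will therefore overlay our usual gate and tabulate the excluded fraction f by donor and ratio. Its error in percent CD69-positive is f × [P(retained) − P(excluded)], which will show whether the flattening actually occurs.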